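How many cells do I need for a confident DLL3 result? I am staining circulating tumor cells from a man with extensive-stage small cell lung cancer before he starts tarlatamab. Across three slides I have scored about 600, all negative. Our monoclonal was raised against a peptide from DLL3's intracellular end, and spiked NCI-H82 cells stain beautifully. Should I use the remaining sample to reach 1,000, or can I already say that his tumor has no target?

Your signal comes from antibody binding to DLL3's cytoplasmic tail, so each negative cell tells you only that this piece went undetected. Tarlatamab uses the extracellular domain. Tumors can apparently splice the tail differently, stain negative throughout, and still respond to the drug. Cell 1,000 would then mislead you just as cell 1 did. NCI-H82 shows that the reagents work, but it cannot warn you about his splicing.

Spend the remaining sample on two other tests. Stain one portion for the extracellular domain, preferably on unpermeabilized cells with a validated antibody matching the drug's site. Extract RNA from the rest, run RT-PCR across the tail-encoding region, and sequence it with NCI-H82 in parallel. An overall expression value will not resolve variants.

A positive surface stain together with altered tail splicing argues that the original result was falsely negative. If both domains are undetectable and there is barely any transcript, the sampled cells probably express little DLL3.

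Nobody knows how common this is, and the follow-up has no clinical validation. Low scores generally remain a poor sign. Still, write "cytoplasmic epitope not detected, drug binding undetermined" today, and do not let this stain alone cancel his treatment.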